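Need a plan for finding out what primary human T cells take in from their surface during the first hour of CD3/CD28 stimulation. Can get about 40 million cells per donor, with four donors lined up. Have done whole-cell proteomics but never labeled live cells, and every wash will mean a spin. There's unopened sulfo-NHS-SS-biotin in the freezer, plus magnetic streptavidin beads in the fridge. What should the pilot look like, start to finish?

I would label resting cells, stimulate, strip the remaining surface biotin and capture the protected proteins. Try one donor first, since cell loss and incomplete stripping are the main risks.

- Set aside 4 million cells as an unlabeled control. Wash the rest twice in cold, protein-free PBS. Use a swinging bucket at 400 g for five minutes at 4 °C throughout.

- Bring the biotin vial to room temperature before opening and dissolve it just before use. Label at 0.5 mg/mL and 10 million cells per mL for 30 minutes on ice, then wash twice with 100 mM glycine in PBS.

- Allocate roughly 4 million cells to an unstripped surface total. Divide the remainder equally among a cold stripped control, 60 minutes unstimulated and 60 minutes stimulated.

- Stimulate in prewarmed medium with soluble CD3/CD28 antibody complexes at the supplier's dose. Coated plates are better if you want an immobilized ligand, but recovery is harder. Stop with ice-cold buffer.

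- Strip twice for 15 minutes on ice with fresh 100 mM MesNa in Tris saline, pH 8.6. Include 0.2% BSA to limit cell loss. Wash, quench with 20 mM iodoacetamide and rinse in plain PBS.

- Lyse in 300 µL RIPA with protease inhibitors and nuclease, without reductant. Capture equal protein amounts on 30 µL beads for two hours. Wash with RIPA, 1 M salt, 2 M urea and ammonium bicarbonate, then reduce, alkylate, digest with trypsin in the same tube and run DIA. Keep the liquid after reduction, because it contains your proteins.

Check small aliquots by flow, adding a viability dye before fixation and fluorescent streptavidin after permeabilization. Leftover surface biotin looks internalized, so even 95% stripping may not suffice. Proceed if the cold stripped signal is well below the warmed samples, viability exceeds 90% and stimulation lowers surface TCR on intact cells. By MS, expect TCR/CD3 enrichment over both the cold and unstimulated samples. Subtract the identically processed cold control peptide by peptide before comparing conditions.

If background is too high, mask it after iodoacetamide with 25 to 50 µg/mL free streptavidin for 30 minutes on ice, washing extensively before lysis. Residuals vary between labs and masking may not repay the extra spins, so check that background falls while internalized signal and cell recovery hold.

If signal is thin, drop the unlabeled sample for later donors, or expand the cells if previously activated T cells suit your question. Add a 15-minute point only if yield allows, to catch cargo that recycles or degrades early.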